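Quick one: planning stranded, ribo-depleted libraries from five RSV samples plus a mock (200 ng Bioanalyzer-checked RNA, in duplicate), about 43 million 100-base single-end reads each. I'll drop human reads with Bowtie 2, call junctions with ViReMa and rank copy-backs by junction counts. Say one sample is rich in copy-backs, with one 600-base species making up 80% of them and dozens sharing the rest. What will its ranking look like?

The 600-base species should come first by a wide margin, with roughly 80% of the copy-back junction reads, followed by a long tail of minor species. Each copy-back molecule has one diagnostic junction, so counts roughly track molecule numbers, and 43 million reads from a copy-back-rich sample should cover the main junction many times over.

Could the aligner change the winner? ViReMa misses reads whose junction lies too close to an end, but with 100-base reads that costs each species a similar fraction. It can also split one junction across neighbouring coordinates or make a few low-count false calls, but those mostly affect the tail. Even if the runner-up held a quarter of the remainder, it would need a sixteenfold advantage in detection to draw level, far more than you'd expect from these effects.

Both duplicates should give you the same clear leader, with the rarest species swapping places through sampling noise, and the mock should have essentially none.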